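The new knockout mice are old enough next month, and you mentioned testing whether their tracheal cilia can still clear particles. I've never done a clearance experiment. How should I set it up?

I'd track fluorescent beads on freshly excised tracheas. Practice on spare wild types, then compare about eight knockouts with eight sex-matched littermates, blinded.

1. Euthanize by injectable overdose, since cervical dislocation can tear the trachea.
2. Open it lengthwise and pin it lumen up over medium-soaked gauze in a humidified 37°C chamber. Drying and flooding both distort transport.
3. Add about 1 µL of 1 µm beads, diluted roughly 1:500, at the lung end.
4. Promptly film five fields for 30 seconds at 10 frames per second.
5. Measure speed and direction toward the larynx in TrackMate, averaging per mouse.

Also film cilia at 200 frames per second, since poor transport with normal beating suggests faulty coordination or mucus. Added liquid can mask a hydration defect, so if you suspect one, follow about 150 nL of tracer in the intact airway immediately after euthanasia, at 37°C. In live mice, breathing may clear particles even without working cilia. That isn't settled, so compare live and freshly euthanized mice of both genotypes before trusting live readings.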